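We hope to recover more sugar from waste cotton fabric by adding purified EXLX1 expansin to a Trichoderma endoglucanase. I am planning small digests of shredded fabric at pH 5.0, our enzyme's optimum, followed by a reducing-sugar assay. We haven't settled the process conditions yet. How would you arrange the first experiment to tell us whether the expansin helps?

Run your digests at pH 4.0, 5.0 and 6.0, with three expansin tubes and three storage-buffer controls at each. In cellulose grafting by Equisetum HTG, EXLX1 helps above and below the enzyme's optimum but insignificantly at it. Your enzyme may behave differently, but two extra buffers are cheap protection against discarding a useful additive. Confirm each final pH, keep sugar release linear, and subtract inactivated-enzyme blanks. Calculate the extra sugar as well as the ratio within each pH, since low baselines exaggerate ratios. Take any worthwhile gain forward to larger digests, and if none appears, proceed with enzyme alone.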